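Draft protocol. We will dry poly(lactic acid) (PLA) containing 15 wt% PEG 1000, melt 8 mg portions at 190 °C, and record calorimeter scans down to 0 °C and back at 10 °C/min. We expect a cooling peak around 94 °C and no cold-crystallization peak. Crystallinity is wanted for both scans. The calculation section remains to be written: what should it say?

Comments. Whoever writes that section will reach for a convention established on additive-free material. Conventions carry their original conditions with them, making unfamiliar samples seem familiar. Food analysts meet this when they correct trace egg readings using a concentrated reference: recovery is lower at trace levels, for unknown reasons, so they understate the allergen.

Our concentrated reference is neat PLA, which forms α′ crystals below 100 °C. Adopting its low melting enthalpy would overstate our crystallinity by nearly a third, because PEG lets α form at these temperatures. Even an exotherm before melting can arise from minor α′ acquired quietly during reheating. Please add these steps.

1. Assign cooling crystals to α and reheating gains to α′. Confirm by diffraction, or label this an assumption.
2. Integrate from the melt against the liquid baseline, and divide by the actual PLA fraction to obtain H(T).
3. For cooling, report the maximum of H/Δhα as Xα, with Δhα = 45.7 + 0.74T − 0.0011T² J/g and T in °C.
4. For reheating, add (H − XαΔhα)/Δhα′ to Xα, where Δhα′ is 24.8 J/g smaller. Above the exotherm, use H/Δhα.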